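A mouse geneticist expects a GFAP-CreER line to delete genes in glia. But one such line also acts in a few cells lining skin blood vessels, and with certain tumor suppressors deleted, those few give vascular cancers in nearly every animal.

Or take SMI-32, an antibody used to recognise pyramidal neurons. In macaque cortex it also marks some probable interneurons, making their receptors look pyramidal. In both cases, you see, a minority that shares the label can account for an entire finding.

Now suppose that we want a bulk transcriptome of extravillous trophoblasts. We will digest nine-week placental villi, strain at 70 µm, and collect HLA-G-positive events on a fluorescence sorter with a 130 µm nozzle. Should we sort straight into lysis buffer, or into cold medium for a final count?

Our only evidence of identity is one stain, and anything sharing that stain contributes under the wrong name. What might be our vessel cells, our interneurons? With magnetic selection, we know that weakly HLA-G-positive fragments of syncytiotrophoblast come along, even after straining and Percoll. Each has 5–15 nuclei, so a few could lend our cells a considerable hormone signature. Columns may partly trap them, though, and a sorter might either exclude them or score them positive. We have to look.

So sort into cold medium. Put a Hoechst-stained aliquot under the microscope and search for large multinucleated bodies among the small mononucleated cells. Finding none in 600 objects puts them below about 0.5%. If you do find them, spread the sample in a dish, collect the small cells with a micropipette, and lyse only those.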